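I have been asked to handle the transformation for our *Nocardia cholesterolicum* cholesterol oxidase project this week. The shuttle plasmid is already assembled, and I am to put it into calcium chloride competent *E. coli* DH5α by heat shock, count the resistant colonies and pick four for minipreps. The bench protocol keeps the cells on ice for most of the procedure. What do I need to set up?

The species name makes me pause, because fresh *N. cholesterolicum* NRRL 5767 gives very few transformants when washed ice-cold for electroporation, and room-temperature washes are the better starting point there. But my recipient is *E. coli*, and I am using heat shock. That method depends on cold incubation followed by sudden warming, wherever the plasmid is eventually going. I will thaw the cells on ice, incubate them there with the DNA, give the usual 42 °C shock and return them to ice. Then I will recover and plate as written.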